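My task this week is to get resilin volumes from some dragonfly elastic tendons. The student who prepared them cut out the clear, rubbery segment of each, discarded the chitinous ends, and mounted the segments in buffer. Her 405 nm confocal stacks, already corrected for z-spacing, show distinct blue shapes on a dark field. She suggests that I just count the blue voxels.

Blue voxels mislead when chitinous cuticle lies alongside resilin, as in adult froghopper arches, because both fluoresce at 405 nm. That is when I would stain with Acridine Orange to tell them apart. Here the chitinous ends went in the bin, and the rubbery segment is essentially pure resilin. Nothing remains to be confused with it, and its outline is already distinct. I will do as she suggests, thresholding the existing stacks against the buffer and multiplying each voxel count by the voxel volume.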